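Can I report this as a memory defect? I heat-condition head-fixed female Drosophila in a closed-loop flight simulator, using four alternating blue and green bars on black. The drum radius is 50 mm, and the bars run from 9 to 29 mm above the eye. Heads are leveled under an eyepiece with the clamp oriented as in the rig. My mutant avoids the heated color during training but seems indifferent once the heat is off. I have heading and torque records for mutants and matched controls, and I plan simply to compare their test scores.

Your bars sit 9 to 29 mm above the eye, and that is the detail that settles it. Elevation is arctan(height/radius), so they span about +10° to +30°, centered on +20°. Because the heads are level, those are also their approximate frontal retinal elevations.

I checked because color bars on black can give almost no memory when they fall at or below the eye's equator, even in normal flies that discriminate them and avoid the heat. An upward head tilt can cause the same trouble with raised bars. Neither applies to you, so leave the drum alone and do the comparison you planned.

1. Apply the same exclusion rules, such as those for interrupted flight, to both genotypes.
2. For each fly, calculate the preference index, (safe time − punished time)/total time, separately for pretraining, training and the heat-off test. Label the quadrants throughout by their assignment during training.
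3. Check that the groups started with similar preferences, and that blue and green were punished about equally often in each.
4. Confirm that the controls' test scores lie above zero. Without control memory, you cannot show a loss of it.
5. Compare test scores directly between genotypes, for example with a Mann-Whitney test, counting each fly once. Report the size of the difference and its uncertainty. Significance in one group and its absence in the other is not enough.
6. Report the training scores too, so readers can judge whether the mutant senses heat and steers normally.

If the controls remember and the mutants score reliably lower, report a deficit in this color memory task. The ordinary cautions for any mutant remain: check that it can tell the colors apart, and use a rescue or second allele before attributing the effect to the gene.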